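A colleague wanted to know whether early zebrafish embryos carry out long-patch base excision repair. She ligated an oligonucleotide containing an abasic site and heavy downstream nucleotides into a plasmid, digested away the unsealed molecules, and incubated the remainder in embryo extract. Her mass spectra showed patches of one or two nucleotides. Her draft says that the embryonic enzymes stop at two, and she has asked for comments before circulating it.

Supercoil half of the substrate and repeat the measurement before making that claim. After ligation and exonuclease cleanup, give one half DNA gyrase and ATP for about three hours at 37°C, mock-treat the other, and phenol-extract and precipitate both. Verify the difference on a chloroquine or intercalator-free gel, since ethidium separates the two closed forms poorly.

The reason is that your ligated circles are relaxed. In frog egg extract, such DNA can show an apparent 2-nt ceiling even though most patches on supercoiled DNA are longer. Endogenous topoisomerases do not erase the difference. The evidence is narrow and the mechanism unproven, and human extract appears much less sensitive, so only this comparison will tell you how zebrafish behaves.

Keep the built-in ¹³C/¹⁵N labels, which avoid dilution by the extract's dNTPs, but add a separate substrate labeled on the 5′ flank. Any upstream excision is currently invisible and could inflate your single-nucleotide class. Also build several downstream sequences, including a GC-poor one, which may give longer patches without supercoiling.

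Run the two topologies in parallel at roughly 150 nM plasmid and 1.5 µg/µl protein, and include another extract concentration. Do not pre-incise the lesion, because that pushes repair toward one nucleotide. Sample over about an hour to establish that repair finishes.

Then cut out the labeled fragment and collect negative-ion electrospray spectra. Convert peaks with mass = charge × (m/z + 1.008), and count about 15 Da lost per fully labeled purine replaced. Calculate the expected mass with the abasic site restored, since the usual 14 Da gain applies only to U becoming T. Divide each product's peak height by the summed heights of all repair products, and treat fully unlabeled products as minimum lengths.

State topology, sequence and extract concentration beside every distribution. For now, your draft supports only short downstream patches on this relaxed substrate.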